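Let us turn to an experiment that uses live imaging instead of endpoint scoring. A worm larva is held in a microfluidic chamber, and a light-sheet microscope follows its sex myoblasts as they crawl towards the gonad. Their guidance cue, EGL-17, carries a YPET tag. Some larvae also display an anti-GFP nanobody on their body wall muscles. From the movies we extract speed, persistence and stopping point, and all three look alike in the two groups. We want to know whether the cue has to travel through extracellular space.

However fine those tracks are, they cannot tell you whether the ligand supply changed. For that, look at the muscle. This trap, Morphotrap, collects tagged Wnt, yet it collects no visible EGL-17::YPET. Nobody knows why. Recognising a tag does not guarantee capture in an animal.

So we borrow the binder the worm itself uses. We put one copy of EGL-15(5A) under the muscle promoter myo-3, along with a separately translated membrane marker. It must be 5A, since 5B serves the other FGF, LET-756. Before tracking anything, we subtract gut autofluorescence and check that ligand gathers on muscles near the source only in sink animals. We also check that those muscles look healthy.

Then we measure ligand inside the myoblasts, comparing correctly positioned cells of the same stage, because a cell that stops far away takes up less anyway. Expect only about half the cells to end up misplaced. The sink lowers the supply without removing it, and a little FGF can be enough to finish the journey.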